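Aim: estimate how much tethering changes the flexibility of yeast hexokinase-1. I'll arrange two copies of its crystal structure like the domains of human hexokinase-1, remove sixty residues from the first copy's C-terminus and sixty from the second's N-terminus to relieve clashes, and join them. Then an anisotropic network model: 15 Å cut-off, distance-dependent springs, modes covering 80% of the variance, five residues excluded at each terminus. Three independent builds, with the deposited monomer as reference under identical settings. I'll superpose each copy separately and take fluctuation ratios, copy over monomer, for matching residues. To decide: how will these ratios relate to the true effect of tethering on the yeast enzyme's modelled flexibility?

Each copy lacks sixty residues that the reference retains, about an eighth of the protein. Could that alone shift the ratios? Removing a few floppy terminal residues would matter little, but these cuts reach folded structure, including the C-terminal helix that packs into the small subdomain near the hinge. Residues that lose neighbours lose springs and become more mobile, and the hinge modes may change too. Excluding five terminal residues cannot correct this, since the affected contacts lie elsewhere in the sequence.

The ratios will therefore mix truncation with tethering. They will probably be inflated around the lost contacts, masking any stiffening or exaggerating any loosening. The copies have different deletions, so they could also show a false effect of domain order. All three builds will share this bias.

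Revised plan: run each truncated copy alone, using its coordinates from the fusion, and use that as its reference. Truncated over intact monomer then measures the deletion, and fused over truncated measures tethering of the shortened protein. For the intact enzyme, rebuild with full domains and a linker long enough to avoid clashes.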